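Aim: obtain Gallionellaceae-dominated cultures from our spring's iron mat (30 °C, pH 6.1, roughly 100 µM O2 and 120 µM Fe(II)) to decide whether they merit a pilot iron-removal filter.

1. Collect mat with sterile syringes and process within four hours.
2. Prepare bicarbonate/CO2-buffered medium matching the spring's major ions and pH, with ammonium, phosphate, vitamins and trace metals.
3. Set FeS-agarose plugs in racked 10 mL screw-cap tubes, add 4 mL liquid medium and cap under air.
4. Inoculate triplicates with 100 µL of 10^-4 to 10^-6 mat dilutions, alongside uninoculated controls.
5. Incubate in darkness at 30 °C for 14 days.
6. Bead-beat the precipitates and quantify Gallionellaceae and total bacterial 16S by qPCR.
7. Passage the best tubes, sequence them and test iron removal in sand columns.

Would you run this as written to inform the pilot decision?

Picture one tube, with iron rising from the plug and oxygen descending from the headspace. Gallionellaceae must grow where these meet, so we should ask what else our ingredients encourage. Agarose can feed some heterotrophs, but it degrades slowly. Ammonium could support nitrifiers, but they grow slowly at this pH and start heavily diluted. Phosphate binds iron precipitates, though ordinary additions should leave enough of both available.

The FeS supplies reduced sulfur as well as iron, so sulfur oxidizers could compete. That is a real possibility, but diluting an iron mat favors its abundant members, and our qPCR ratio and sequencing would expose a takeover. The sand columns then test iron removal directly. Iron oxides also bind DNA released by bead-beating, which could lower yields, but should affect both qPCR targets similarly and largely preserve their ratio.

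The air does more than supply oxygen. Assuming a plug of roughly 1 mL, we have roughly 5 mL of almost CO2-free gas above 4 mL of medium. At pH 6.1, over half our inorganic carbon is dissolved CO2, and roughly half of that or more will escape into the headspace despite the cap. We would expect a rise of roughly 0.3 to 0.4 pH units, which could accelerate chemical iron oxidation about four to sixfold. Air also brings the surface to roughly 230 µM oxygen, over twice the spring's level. Still, pH 6.5 suits these organisms, and oxygen falls toward the plug, so surface values matter less than where the cells end up.

We are assuming that they can choose their level. That feels safe because they swim and form neat bands in familiar gradient tubes. But those bands are supported by gel. In our liquid, cells attached to their oxides will sink onto FeS that covers the entire floor and consumes the arriving oxygen. Growth is likely to stall there, understating their promise for the filter, and reducing headspace oxygen would probably worsen it.

I would keep the air and 4 mL of liquid but rebuild the bottom. On 1–2 mL of medium set with 0.5% agarose, we should set 0.5–0.8 mL of FeS-agarose at 45° against one wall, leaving an exposed shelf to harvest from. Sterile tubes should confirm roughly spring-like oxygen and Fe(II) at that shelf before we inoculate.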